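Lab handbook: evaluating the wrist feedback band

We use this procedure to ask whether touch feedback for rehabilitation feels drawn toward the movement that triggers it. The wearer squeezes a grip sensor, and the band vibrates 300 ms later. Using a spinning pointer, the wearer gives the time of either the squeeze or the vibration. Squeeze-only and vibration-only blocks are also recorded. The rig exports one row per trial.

Fit each wearer's trials with false-report, null and causal-inference models before interpreting a shift as perceptual. Occasionally reporting the wrong event moves both means inward by about the error rate times the delay, so 5% errors would imitate 15 ms of binding per event.

1. Measure all reports from the squeeze. Keep those near the other event, because trimming can miss errors and delete real, intermittent binding.

2. Fix A ~ Normal(bA, vA) and O ~ Normal(300 + bO, vO), using the means and variances of the squeeze and vibration baseline errors. Their densities, fA and fO, form the null model of unchanged perception.

3. Fit (1 − p)fA + p·fO to squeeze reports and the reverse to vibration reports, sharing p. This is the crucial step, since it shows what mistakes alone can explain.

4. Give real binding its own models, with a free causal prior c. Simulate about 100,000 pairs of A and O to approximate likelihoods. Compute D = O − A − μ, V = vA + vO + s² and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching reports these with probability q and otherwise the raw signals. Model averaging weights integrated and raw values by q and 1 − q. Use s = 10 ms, T = 250 ms and μ = 0, since freeing μ requires several delays.

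5. Maximize each wearer's likelihoods and compare AIC, counting gaps below about 2.5 as ties. Simulate our delay and trial counts to check parameter and model recovery, because the variants can look alike and performance with vibration should not be assumed.

6. Report p, the number of wearers best fitted by each model, and group results with and without those favoring false reports, since a minority can drive the pooled result. Plan that exclusion beforehand. A false-report fit does not prove that a wearer lacks binding.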